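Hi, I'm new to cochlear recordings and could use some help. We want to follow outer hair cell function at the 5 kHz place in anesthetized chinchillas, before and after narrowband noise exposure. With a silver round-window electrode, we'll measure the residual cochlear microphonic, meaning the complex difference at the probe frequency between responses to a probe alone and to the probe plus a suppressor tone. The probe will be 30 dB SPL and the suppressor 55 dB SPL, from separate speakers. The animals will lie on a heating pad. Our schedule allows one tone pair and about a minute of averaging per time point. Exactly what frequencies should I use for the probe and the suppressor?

We first need to work out which tone marks the place. The round-window microphonic is dominated by basal hair cells, and subtraction leaves only those whose probe response the suppressor changes. At 55 dB SPL, the suppressor should saturate transduction mainly near its own peak, so that is the tone we want at 5 kHz.

It is tempting to put the probe right beside it, as we would for an otoacoustic emission. But near the probe's peak, its phase rotates rapidly along the cochlea, and neighboring hair cell currents largely cancel at a distant electrode. We would risk a small residual that could move either way when damage disturbs that cancellation. A probe about an octave lower passes through the 5 kHz region with a long wavelength, so those currents add. The residual should still register injury, because damaged cells supply less current and amplify the suppressor less.

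Going much lower invites phase-locked neural potentials, which are also suppressible and sensitive to noise. Phase locking weakens above roughly 2 kHz, making 2.4 kHz a reasonable compromise, though some neural contribution could remain. That choice also keeps low-order distortion products off the probe frequency.

Separate speakers largely take care of instrumental intermodulation, and the heating pad limits thermal drift. A minute of averaging gives us a narrow analysis band, which should suffice for a coherently summed residual.

Let's use a 2.4 kHz probe at 30 dB SPL and a 5.0 kHz suppressor at 55 dB SPL. We can be fairly confident that this reports on outer hair cells near the 5 kHz place, although the exact probe frequency is a judgment rather than a sharp optimum.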